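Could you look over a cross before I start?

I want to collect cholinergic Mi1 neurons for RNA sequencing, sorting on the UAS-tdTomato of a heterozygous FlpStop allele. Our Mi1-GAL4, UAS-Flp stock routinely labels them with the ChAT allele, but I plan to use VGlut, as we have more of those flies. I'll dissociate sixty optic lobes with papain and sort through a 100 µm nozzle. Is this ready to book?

Most people would ask whether the driver makes enough Flp, but your routine ChAT labelling answers that.

My concern is that you're selecting cells by a signal that needs something beyond their being the right cells. Selections like that throw away true positives that miss the extra condition. Screens for tumour-recognising T cells do it when they demand proliferation: some cells kill perfectly well without multiplying, possibly for lack of additional stimulation.

Your extra condition is where the reporter lives. VGlut serves glutamatergic neurons, and a cell that keeps it off probably keeps the inserted reporter off as well. The sorter would send your Mi1 cells to waste, and you might blame the papain or the stock.

Don't book yet. The VGlut allele leaves Mi1 dark even with GAL4 and Flp present, so these alleles aren't interchangeable markers. Expand the ChAT flies, which should label most Mi1 cells, and check a few brains before sorting. For any other cell type, look up host-gene expression and make a fresh prediction. If you doubt the VGlut stock, cross it to nSyb-GAL4 with UAS-Flp, and suspect a fault only if it stays dark there too.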